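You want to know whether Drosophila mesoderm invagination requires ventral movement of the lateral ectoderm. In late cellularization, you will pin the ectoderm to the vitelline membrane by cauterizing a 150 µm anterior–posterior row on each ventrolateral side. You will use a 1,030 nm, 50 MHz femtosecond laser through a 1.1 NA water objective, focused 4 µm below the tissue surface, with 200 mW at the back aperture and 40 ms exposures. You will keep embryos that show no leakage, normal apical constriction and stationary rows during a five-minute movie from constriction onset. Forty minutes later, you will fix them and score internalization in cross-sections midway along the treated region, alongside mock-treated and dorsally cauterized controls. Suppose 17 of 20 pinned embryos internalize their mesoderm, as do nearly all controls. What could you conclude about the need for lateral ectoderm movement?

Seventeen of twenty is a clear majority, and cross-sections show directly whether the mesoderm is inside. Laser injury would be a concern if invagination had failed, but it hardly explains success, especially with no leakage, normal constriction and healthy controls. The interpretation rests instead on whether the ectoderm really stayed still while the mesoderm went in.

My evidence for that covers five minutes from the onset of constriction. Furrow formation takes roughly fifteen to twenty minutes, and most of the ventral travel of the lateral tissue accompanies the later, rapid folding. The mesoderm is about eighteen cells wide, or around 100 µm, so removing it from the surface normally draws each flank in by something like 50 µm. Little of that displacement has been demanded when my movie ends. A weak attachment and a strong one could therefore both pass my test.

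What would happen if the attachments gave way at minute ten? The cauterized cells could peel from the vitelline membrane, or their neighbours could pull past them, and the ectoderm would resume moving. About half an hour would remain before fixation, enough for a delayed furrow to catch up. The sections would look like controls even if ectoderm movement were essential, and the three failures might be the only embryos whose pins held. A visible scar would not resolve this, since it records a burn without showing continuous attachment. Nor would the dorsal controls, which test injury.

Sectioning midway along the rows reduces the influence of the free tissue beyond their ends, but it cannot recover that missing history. There is also a specific reason to expect release here, which comes from limited experimental evidence and could not be calculated from my settings. Focusing a few micrometres inside the tissue, as my 4 µm setting does, tends to restrain it only temporarily before it detaches and moves again. Lasting anchors are made at the interface between epithelium and vitelline membrane. Presumably the two fuse better there, although the mechanism is uncertain and there is no dependable figure for how long a deeper anchor lasts.

I could therefore draw no conclusion about the need for ectoderm movement from these 17 embryos, since they may simply have invaginated after their pins let go. I would repeat the experiment with the focus on the apical surface, as close to the membrane as possible, adjusting it as the surface curves. I would then follow each side through the whole of invagination with kymographs crossing the rows at the level to be sectioned, treating resumed ventral movement as release. The movement could be called dispensable only if mesoderm went in while both flanks remained held.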